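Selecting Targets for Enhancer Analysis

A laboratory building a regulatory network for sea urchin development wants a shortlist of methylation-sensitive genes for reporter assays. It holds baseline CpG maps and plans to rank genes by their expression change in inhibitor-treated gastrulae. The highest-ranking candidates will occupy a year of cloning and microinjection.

Such a ranking may merely catalog drug injury. Depending on the species, cytidine analogs can arrest embryos, deform them without demethylation, or remove very little methylation. Before ranking anything, screen several inhibitors against solvent in three or more crosses, including zebularine at 10–100 µM and the non-nucleoside GSK-3484862 near 5 µM. Neither is guaranteed to work. Measure global methylation by sequencing, adopt the lowest reproducibly effective dose that preserves gastrulation and patterning, and size the experiment for that loss, however modest. Favor candidates methylated in controls, and corroborate them genetically.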